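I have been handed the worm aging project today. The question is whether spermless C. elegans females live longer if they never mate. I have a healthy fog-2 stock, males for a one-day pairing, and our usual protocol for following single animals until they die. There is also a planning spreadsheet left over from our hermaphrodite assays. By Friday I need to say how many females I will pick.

What I really need is a count of old-age deaths, so I should think about how else these animals can go.

My first guess is that virgins will roam and dry out on the plastic, but that should cost only about 1%. The big risk is rupture through the vulva, which can claim more than half. Retained oocytes might explain it, though that is untested.

Are the mated ones safer? They hardly ever rupture, yet even a day's sperm can outlast reliable egg laying. I should expect internal hatching in about half.

So the spreadsheet's 90% retention has to become 40–45% for both groups. I will calculate 16 × (standard deviation / difference)² and divide by 0.40. A five-day spread and a three-day difference call for about 45 deaths, hence 113 females each, plus extras for unsuccessful pairings.

Other labs do not all see this pattern, so I will check it in a pilot, with rupture defined beforehand and every loss dated and classified. It must run to the end, or I could miss late ruptures.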